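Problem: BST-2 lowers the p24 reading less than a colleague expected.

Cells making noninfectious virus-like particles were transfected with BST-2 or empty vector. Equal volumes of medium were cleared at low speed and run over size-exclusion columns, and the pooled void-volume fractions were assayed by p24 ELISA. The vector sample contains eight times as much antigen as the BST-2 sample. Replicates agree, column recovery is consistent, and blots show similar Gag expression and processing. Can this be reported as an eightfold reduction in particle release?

Labeling this result an underestimate, or scaling it upward, would allow for a background that has already been removed. Eightfold is the figure to report.

The worry applies when clarified medium goes straight into the ELISA. Tethering retains particles without necessarily retaining free capsid protein, so soluble antigen can account for most of the restricted sample's signal. A difference below tenfold may then conceal a particle difference of a few tens of fold. Experience with this varies among laboratories, so anyone assaying whole medium should regard the ratio as a probable minimum and check how much antigen pellets in each condition.

Here, the assay was run on void-volume fractions. Particles elute there, while the much smaller free capsid protein enters the resin pores and emerges later. The readings therefore already represent particle-associated antigen, and the ordinary calculation applies.

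1. Confirm that both readings lie within the standard curve, and correct for any dilution.
2. Multiply each concentration by its pooled fraction volume to obtain the amount of p24.
3. Divide each amount by the cellular Gag signal from the same culture. With similar expression, this will change the comparison very little.
4. Divide the vector value by the BST-2 value for each independent experiment.
5. Report the average fold change and its uncertainty, and describe the column step in the methods.

Consistent recovery argues against selective loss of the smaller sample, and similar processing argues against unequal detection by the ELISA. An additional high-speed spin is unnecessary and would introduce another chance to lose material.

State that BST-2 reduced the release of particle-associated p24 eightfold. As with any capsid measurement, reading this as particle number assumes comparable Gag content per particle. A colleague's expectation of a larger effect is no reason to adjust it.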